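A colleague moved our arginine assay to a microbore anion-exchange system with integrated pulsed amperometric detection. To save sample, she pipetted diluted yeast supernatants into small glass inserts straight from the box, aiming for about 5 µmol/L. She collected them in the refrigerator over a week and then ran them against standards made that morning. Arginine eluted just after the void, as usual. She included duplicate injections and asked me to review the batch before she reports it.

I would hold the report, because these values may be too high. Unwashed glass can give a peak that merges with barely retained arginine and grows in storage. Inserts do this just as vials do. Expect roughly half a µmol/L of apparent arginine at first and 2 to 3 after a refrigerated week, which is about half her target concentration. Her morning standards contain only the small initial contribution, and duplicate injections simply repeat the error.

She should put pure water in inserts from the same box and in polypropylene ones, then inject it fresh and after a week in the refrigerator. The signal at arginine's position, converted to a concentration b, implies a bias of about 100 × b/C percent at true concentration C. Staying under 5% requires C above 20b. Her own blanks must decide, since the usual sizes rest on little evidence and the substance is unidentified.

If the inserts fail, she should dilute retained supernatant again, with samples, standards and blanks all in polypropylene.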